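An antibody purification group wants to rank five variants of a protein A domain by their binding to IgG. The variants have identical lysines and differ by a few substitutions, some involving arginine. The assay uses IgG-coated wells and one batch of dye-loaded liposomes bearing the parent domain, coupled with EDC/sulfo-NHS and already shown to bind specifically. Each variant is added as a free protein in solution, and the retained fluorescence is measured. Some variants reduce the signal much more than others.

Keep the existing liposomes and rank the variants by ordinary competition curves. Amine coupling becomes a concern when each variant is separately attached to a carrier. A few substitutions can then erase the signal of a functional protein despite unchanged lysines, probably through altered loading or orientation, and a common, defined attachment site is needed. Here the variants remain in solution. The only protein on the liposomes is the validated parent, and every well receives the same preparation, so differences in coupling cannot explain differences between variants.

1. Measure the concentration of each variant and of free parent, and prepare matching serial dilutions in assay buffer.
2. Coat all wells with the same amount of IgG, then block and wash them.
3. Choose a fixed liposome concentration that gives a clear signal below saturation.
4. Preincubate replicate wells with each dilution, then add the liposomes. Include wells without competitor for the maximum signal and wells with blocker but no IgG for background.
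5. Incubate and wash all wells identically, lyse the retained liposomes with detergent, and read fluorescence.
6. Calculate the fraction remaining as (sample − background) / (maximum − background).
7. Fit a four-parameter logistic curve against log competitor concentration to obtain the IC50, the concentration giving half-maximal inhibition.
8. Divide each variant's IC50 by that of free parent on the same plate, and repeat with fresh dilutions to estimate uncertainty.

A ratio above one indicates a weaker competitor, and a ratio below one indicates a stronger competitor. If a variant never reaches half inhibition, report its IC50 as greater than the highest concentration tested. These values depend on assay conditions, including the multivalent binding of the liposomes, so present them as relative potencies rather than dissociation constants. No retagging is required.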